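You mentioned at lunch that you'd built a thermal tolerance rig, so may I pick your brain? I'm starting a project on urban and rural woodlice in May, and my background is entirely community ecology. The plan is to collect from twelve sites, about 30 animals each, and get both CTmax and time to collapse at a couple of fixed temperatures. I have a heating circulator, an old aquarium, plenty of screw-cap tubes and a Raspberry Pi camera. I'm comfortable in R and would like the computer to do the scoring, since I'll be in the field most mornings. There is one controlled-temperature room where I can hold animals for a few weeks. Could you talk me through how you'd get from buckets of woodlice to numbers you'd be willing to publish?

Of course. I'd film them in submerged tubes and let the computer propose endpoints for you to check, because resting woodlice look much like collapsed ones.

1. Choose one species found at every site. Hold them for two weeks at 18 °C with damp litter, excluding brooding or moulting animals.
2. Pilot with spares. Ramp at 0.25 °C per minute, then find fixed temperatures giving collapse in roughly 20 and 90 minutes, starting 2 and 4 °C below CTmax.
3. Allocate ten animals per site to each assay, recording sex and mass. If catches are small, prioritise CTmax.
4. Give each its own tube with damp paper secured out of view, since drying confounds heat tolerance. Mix sites within runs and log temperature inside a spare tube.
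5. Film under steady lighting, including empty tubes and a dead animal to measure noise. Stand the water overnight and wipe away bubbles, which mimic movement.
6. Extract one frame per second with ffmpeg, difference successive frames in R, and find each tube's last movement above noise. Set that threshold separately for each assay, using the whole run, since noise may rise as the water warms.
7. Score about 50 blind by hand, covering both habitats and all assays, and report automated minus manual values for each assay. The bias can reverse: missed twitches can make fixed-temperature times too short, while one bubble after collapse can inflate CTmax. If agreement is poor, check every endpoint by eye.
8. Fit mixed models to CTmax and log collapse time, with site and run as random effects, since sites are your replicates. Use survival models if any outlast the recording.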